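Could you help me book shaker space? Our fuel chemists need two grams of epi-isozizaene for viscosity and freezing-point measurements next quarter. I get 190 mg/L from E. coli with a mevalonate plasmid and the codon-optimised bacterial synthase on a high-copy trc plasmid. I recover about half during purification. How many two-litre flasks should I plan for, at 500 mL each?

Your present strain needs about 42 flasks, but one cloning step might cut that to around 15. Under trc, the synthase often cannot keep pace with the farnesyl diphosphate that a mevalonate pathway delivers, whatever its codons.

Before booking, place the synthase alone under T7 on a ColE1-type plasmid, in a DE3 host to provide the polymerase. Keep the upstream genes moderate, under lacUV5 on p15A. Gains vary, so grow both promoter versions in that host for 72 hours. Then divide 4,000 mg by the better titre in mg/L, and book two flasks per litre.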